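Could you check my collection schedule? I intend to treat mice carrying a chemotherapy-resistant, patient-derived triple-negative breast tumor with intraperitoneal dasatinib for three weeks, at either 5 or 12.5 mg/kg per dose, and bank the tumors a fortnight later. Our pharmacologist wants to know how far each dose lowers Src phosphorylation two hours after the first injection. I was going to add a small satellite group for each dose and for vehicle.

Your satellite groups are the right choice. Extra animals can wait when the question is which targets stay less phosphorylated after a course of dasatinib, since three weeks at 12.5 mg/kg leaves a decrease in such xenografts for one to three weeks. Your pharmacologist, however, needs the depth of inhibition at two hours, which banked endpoint tissue cannot supply. Inject the satellite mice once, flash-freeze their tumors two hours later, and compare the ratio of Src phospho-Y419 to total Src at each dose with vehicle.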